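Whatever absorbs at your chosen wavelength gets reported under your analyte's name. Take bacterial spores. People boil them and estimate the released dipicolinic acid by ultraviolet absorbance against buffer. A mutant with almost none can look normal, because something else, still unidentified, absorbs there. A buffer blank cannot account for what the sample brings with it.

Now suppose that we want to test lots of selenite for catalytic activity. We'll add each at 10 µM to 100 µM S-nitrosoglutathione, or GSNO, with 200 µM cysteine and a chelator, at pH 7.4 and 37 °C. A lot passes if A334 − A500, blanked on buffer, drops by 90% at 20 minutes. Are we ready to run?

Notice that we again need a low reading to prove something absent, and any second absorber can deny us one. GSNO stands where dipicolinic acid stood, and secondary products replace the unknown material. We would reject perfectly good selenite.

Here, though, the interference is made during the assay. GSNO is essentially gone by six minutes, and then absorbance climbs, settling at around thirteen. Subtracting A500 doesn't eliminate that climb, so a completed reaction can seem stuck halfway. Rewrite the test to collect spectra every 30 seconds. Take the minimum as a lower bound on extent, check that the 334 nm band disappears, and compare lots by the half-time of the falling phase.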